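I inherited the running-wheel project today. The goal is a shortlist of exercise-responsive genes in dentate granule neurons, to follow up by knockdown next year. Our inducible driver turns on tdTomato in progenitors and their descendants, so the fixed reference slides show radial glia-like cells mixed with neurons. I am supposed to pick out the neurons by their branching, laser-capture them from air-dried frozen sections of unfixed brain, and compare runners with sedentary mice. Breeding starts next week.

My shortlist depends on picking the right cells. Otherwise, a shift in cell proportions could pass for gene regulation. Will I actually see branches? Not with this plan, since tdTomato is soluble and apparently drains through freeze-damaged membranes during air-drying. The reference slides only look good because they were fixed.

If cell bodies were enough, I would keep these mice and pilot gentler handling: embed fresh, barely warm sections onto precooled slides, keep them frozen, then dehydrate quickly. But that is untested for dendrites.

So I need to change the cross. A Cre-dependent ChR2-YFP line ties the fluorophore to a multipass membrane protein, preserving outlines through processing. I will titrate induction toward 10% labeling and use the same construct in both groups, since the channel might influence transcription.

Before committing the cohort, I will take one unfixed brain through everything: 10–12 µm sections, five minutes drying, 75%, 95% and 100% ethanol for 30 seconds apiece, and a minute of xylene. I want recognizable dendrites at 40× and neuronal markers in the captured RNA.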